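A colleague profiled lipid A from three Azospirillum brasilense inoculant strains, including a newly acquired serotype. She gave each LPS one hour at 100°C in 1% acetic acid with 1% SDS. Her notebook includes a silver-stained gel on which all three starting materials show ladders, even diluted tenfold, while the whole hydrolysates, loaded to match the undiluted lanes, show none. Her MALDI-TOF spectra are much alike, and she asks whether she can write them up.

The decisive step is to establish that each strain actually gave up its lipid A, and her gel does so. The standard hour sometimes leaves much of a new strain's LPS intact, possibly because its core differs, and an unfamiliar serotype is a reason to look. In that event the O-antigen ladder survives treatment, and the spectrum may represent only a small released portion.

Here the ladder vanished from every hydrolysate, including the newcomer's. Since a tenth of the starting material was still visible, cleavage was around 90% or better throughout. She loaded whole hydrolysates, so the empty lanes cannot be explained by LPS being discarded during cleanup.

She should proceed with the spectra she has. There is no reason for stronger acid, longer heating or a second hydrolysis method, and extra exposure could damage the molecules she wants to compare. She can assign the peaks as usual, allowing for ordinary phosphate and acyl losses, state her conditions, and report that the three strains have similar lipid A profiles.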